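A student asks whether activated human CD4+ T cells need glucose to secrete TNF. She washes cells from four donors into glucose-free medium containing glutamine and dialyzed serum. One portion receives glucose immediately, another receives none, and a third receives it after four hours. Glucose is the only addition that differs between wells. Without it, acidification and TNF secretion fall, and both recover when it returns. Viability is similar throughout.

**1. When can such experiments overstate glucose dependence?**

They can when a transporter inhibitor also impairs respiration. WZB117 can do so from 1 µM, although fully blocking glycolysis takes around 100 µM. Reports vary, so its users should titrate against both rates, expecting that no dose may be selective.

**2. Does that concern apply here?**

No. She changed glucose itself, so there is no inhibitor to titrate.

**3. How should she proceed?**

She should compare conditions within donors as usual and conclude that full TNF secretion needs glucose in this medium.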